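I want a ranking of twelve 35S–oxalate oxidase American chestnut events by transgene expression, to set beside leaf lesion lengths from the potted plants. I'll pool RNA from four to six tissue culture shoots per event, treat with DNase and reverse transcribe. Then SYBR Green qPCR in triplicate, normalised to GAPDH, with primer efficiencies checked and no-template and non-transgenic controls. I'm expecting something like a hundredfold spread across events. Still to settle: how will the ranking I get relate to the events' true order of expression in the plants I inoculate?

Relative qPCR works best on soft, uniform tissue that yields clean RNA and has a stable reference transcript. Chestnut is rich in tannins and polysaccharides, which can inhibit the enzymes, but young cultured shoots are comparatively easy material. The events also share a species and culture conditions, and GAPDH normalisation absorbs much of the remaining variation. A twofold reference error could swap neighbours, but a hundredfold spread represents almost seven cycles. Residual transgene DNA could inflate the weakest events, and non-transgenic controls would not reveal it. DNase should make this minor, and a reaction without reverse transcriptase would confirm that.

The larger question is whether shoots represent potted leaves. Shoots grow on sugar and hormones at high humidity, and 35S activity does vary with tissue and development. However, differences between events arise mainly from insertion site, copy number and silencing state, which clonal plants generally carry with them. The promoter is active in both materials, and a shared change after potting would leave the order intact. Scrambling the ranking would require event-specific shifts of around tenfold in several lines. An occasional event may become silenced, but widespread reversals are unlikely.

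The shoot ranking should therefore be a good guide to the order in the inoculated plants, with high, middle and low expressers largely staying in their groups. Twelve events across a hundredfold range average only about 1.5-fold between neighbours, so those within roughly two- to threefold should be treated as tied. The ranking can reasonably be set beside lesion lengths, with leaf expression rechecked for any conspicuous outlier.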